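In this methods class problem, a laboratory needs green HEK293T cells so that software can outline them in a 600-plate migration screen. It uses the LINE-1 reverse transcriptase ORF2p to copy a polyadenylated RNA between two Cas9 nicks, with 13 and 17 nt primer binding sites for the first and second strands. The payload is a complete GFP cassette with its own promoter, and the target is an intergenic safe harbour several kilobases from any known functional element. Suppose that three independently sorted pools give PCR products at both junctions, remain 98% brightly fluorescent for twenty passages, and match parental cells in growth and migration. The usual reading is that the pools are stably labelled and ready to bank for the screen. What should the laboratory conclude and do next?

An insertion made by ORF2p invites some suspicion, so it is worth asking which faults would actually hurt this screen. LINE-1 reverse transcription is known to leave many copies truncated at the 5′ end, and two junction products from a pool do not prove that any one cell has a complete insert. They could come from different cells or alleles. Yet the cells must be making functional GFP, since 98% are bright. Broken copies alongside working ones would not trouble the outlining software.

Could the fluorescence be coming from somewhere else? The cassette has its own promoter, and ORF2p can insert RNA copies at other sites, so green cells are not proof of correct targeting. That possibility remains open and would matter if the laboratory were reporting editing precision. For drawing cell boundaries, though, GFP from another locus works equally well, provided it is stable and harmless.

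Stability has been tested directly. Leftover RNA, protein or nonreplicating plasmid would have been diluted away long before twenty passages. HEK293T cells can replicate plasmids carrying an SV40 origin, but such episomes would be unlikely to keep nearly every cell bright for that long in three separate pools. Appreciable silencing should also have appeared as a growing dim population, and it has not.

What about damage from the nicks or from stray insertions? The target is well away from known functional elements, so a small local deletion probably does little. Scattered insertions elsewhere would tend to be diluted across a pool, and all three independent pools match the parent in growth and in migration, the very behaviour being screened. Isolating clones to obtain a perfect genotype could make matters worse by fixing the quirks of a single cell in a heterogeneous line.

The evidence therefore covers what the screen requires, and I am confident of that even though the exact insert structures are unknown. The laboratory should conclude that the pools are stably labelled, bank them and start the 600 plates.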